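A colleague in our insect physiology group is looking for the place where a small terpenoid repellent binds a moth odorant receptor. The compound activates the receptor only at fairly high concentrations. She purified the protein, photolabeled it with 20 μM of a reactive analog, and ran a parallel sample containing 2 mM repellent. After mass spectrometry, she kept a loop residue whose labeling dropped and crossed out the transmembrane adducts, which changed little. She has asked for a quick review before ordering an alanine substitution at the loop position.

The competitor here is probably a weak binder, and the analog's affinity is unknown. A 100-fold excess therefore says little about which molecule occupies a pocket. At equilibrium, the fraction of labeling left is (1 + P/Kp)/(1 + P/Kp + L/KL), with P and L the free analog and repellent concentrations and Kp and KL their dissociation constants. If those constants were 2 and 500 μM, her conditions would leave about three quarters of the labeling at a real site. A cavity that holds both molecules could also resist protection.

I recommend restoring every confident transmembrane adduct as unresolved, and noting regions without coverage as untested. She should express each peptide's labeling as labeled area over labeled plus unlabeled area, then titrate the analog through its active range, perhaps at 3, 10, 30 and 100 μM. An early rise that levels off is encouraging, whereas a straight line suggests weak or nonspecific contact. The final height is a poor guide because residues differ in reactivity.

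Next, she should replicate competition at low analog concentration and take resistant sites down to the lowest level she can measure. Among sites that label at low concentration, protected ones lead. Reproducible unprotected ones follow, and deserve mutants when a structure, simulation or functional result supports a pocket. Sites that never saturate or need high concentrations go last. Even her loop site should drop if its domain can be deleted without losing the response.

Before ordering primers, she should dock analog and repellent in the activated receptor, because the pocket may sit one or two helical turns (5–11 Å) from the adduct. She should mutate its lining, measure baseline function and repellent response, and reopen the second group if a response persists.

Her filter is reasonable for a few confident hits, and nobody knows how often it misses sites. Whichever rule she uses should retain any independently established pocket.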